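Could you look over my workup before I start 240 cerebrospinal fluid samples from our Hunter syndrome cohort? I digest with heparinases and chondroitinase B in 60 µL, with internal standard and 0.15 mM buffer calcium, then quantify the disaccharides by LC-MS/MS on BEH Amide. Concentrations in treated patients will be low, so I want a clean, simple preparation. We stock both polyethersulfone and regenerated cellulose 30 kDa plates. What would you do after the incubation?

The natural first choice is heat alone, avoiding additives that might cost sensitivity. I would add EDTA anyway. Without it, even dilute calcium-containing digests are reported to spoil BEH Amide separation quickly, and merging isomers could make your treated patients read high. Neither plate removes free calcium.

When digestion ends, and no sooner because the enzymes use calcium, give every well 3.2 µL of 50 mM EDTA, calibrators and blanks included. Confirm that the resulting 2.5 mM exceeds calcium plus magnesium, counting the specimen's share. Seal, heat for 10 minutes at 95 °C, and centrifuge for 5 minutes at about 3,400 × g. Spin the supernatant likewise through your cellulose plates, since polyethersulfone can release PEG-like contaminants. Add an equal volume of acetonitrile in glass inserts.

This advice rests on one laboratory's experience, and calcium's role is unproven, so intersperse a pooled control and watch its isomer resolution. Test sensitivity with and without EDTA on a spare column. Should suppression matter, send the EDTA window to waste.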